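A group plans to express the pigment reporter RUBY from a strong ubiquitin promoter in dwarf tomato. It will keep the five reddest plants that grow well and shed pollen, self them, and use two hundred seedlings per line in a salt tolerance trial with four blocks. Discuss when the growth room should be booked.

Model answer: The schedule infers a finished product from an earlier stage, which overestimates output if subsequent steps fail. In Hydra, gadolinium multiplies the cups that engulf fluid without detectably adding filled vesicles, for unresolved reasons. Shed pollen may similarly promise more seedlings than arrive, leaving blocks unfilled.

In lettuce, deep red plants expressing RUBY from the native ubiquitin promoter can be vigorous, with yellow pollen, yet give only 0–50 selfed seeds, probably through male sterility. For tomato this is a suspicion to test. Grow wild type alongside, and from the first flowers compare selfing with crosses in both directions. Male sterility should spare only the cross onto red mothers. If so, continue that cross or use a weaker cassette, and book the room once filled seed has been counted.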